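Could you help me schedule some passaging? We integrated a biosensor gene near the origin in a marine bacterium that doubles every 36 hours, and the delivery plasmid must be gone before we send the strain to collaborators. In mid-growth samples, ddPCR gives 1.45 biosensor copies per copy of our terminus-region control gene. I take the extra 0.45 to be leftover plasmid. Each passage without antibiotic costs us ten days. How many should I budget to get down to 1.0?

Hold off on the schedule, because a plasmid-free strain might never reach 1.0 in this assay. Growing cells have already copied origin-region genes while the terminus is still waiting. Even with 36-hour doubling, replication may fill enough of the cycle to account for your entire excess.

First, design a control assay for a single-copy gene within about 10 kb of the biosensor, clear of the homology arms and absent from the plasmid. Duplex it with the biosensor on your existing DNA. Take λ = −ln(negative droplets/total droplets) in each channel and calculate λ_biosensor/λ_neighbor.

Second, grow replicate wild-type cultures to mid-growth. Their native site/neighbor ratio replaces 1.0 as your target, and will probably be around 1.0–1.2. Measure neighbor/terminus in both strains too. I cannot predict that value for your species, and a calculation using someone else's fork speed would not settle it.

Third, decide. If the biosensor matches baseline and both strains show similar origin excess, budget no passages, and ship after a negative backbone PCR and confirmation of the locus. If it stays above baseline, distinguish free plasmid from extra integrated copies before passaging.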